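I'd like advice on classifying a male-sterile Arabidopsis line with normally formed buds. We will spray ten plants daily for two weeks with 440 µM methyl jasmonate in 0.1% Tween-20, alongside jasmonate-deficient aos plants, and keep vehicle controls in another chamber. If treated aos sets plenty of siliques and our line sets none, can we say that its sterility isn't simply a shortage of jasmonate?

You would be trusting a negative from a treatment aimed at enclosed organs, and material that an agent cannot enter will seem unresponsive. Spectroscopists can soak intact fungus in a signal-boosting chemical and gain nothing, probably because it stays out of the tightly packed walls. Likewise, sprayed JA-Ile, although the active hormone, barely rescues aos, probably because it misses the anthers. That makes failed conjugate sprays uninterpretable.

But you are using the volatile methyl ester, which rescues reliably at just this dose and schedule. Seed on your aos plants would confirm that the same compound, by the same route, acts in the same organ.

Go ahead with ordinary spraying. That outcome would argue against a simple jasmonate shortage, and point to a defect in activating or responding to it, or to an unrelated cause.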